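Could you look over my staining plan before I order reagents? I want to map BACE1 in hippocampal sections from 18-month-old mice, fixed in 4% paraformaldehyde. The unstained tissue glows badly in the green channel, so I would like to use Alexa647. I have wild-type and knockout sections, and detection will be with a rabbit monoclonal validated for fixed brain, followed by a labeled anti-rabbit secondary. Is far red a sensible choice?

Your signal arises when the primary antibody binds BACE1 and the labeled secondary binds the primary. Dye choice can make or break binding when the probe is a small inhibitor, because a dye of similar size becomes part of the ligand. Your dye sits on an antibody roughly a hundred times its mass, and the primary carries none, so that concern does not apply.

Go ahead with Alexa647 for its lower tissue background. Follow the validated protocol, and image the knockout and a secondary-only section at the same settings as the wild type.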